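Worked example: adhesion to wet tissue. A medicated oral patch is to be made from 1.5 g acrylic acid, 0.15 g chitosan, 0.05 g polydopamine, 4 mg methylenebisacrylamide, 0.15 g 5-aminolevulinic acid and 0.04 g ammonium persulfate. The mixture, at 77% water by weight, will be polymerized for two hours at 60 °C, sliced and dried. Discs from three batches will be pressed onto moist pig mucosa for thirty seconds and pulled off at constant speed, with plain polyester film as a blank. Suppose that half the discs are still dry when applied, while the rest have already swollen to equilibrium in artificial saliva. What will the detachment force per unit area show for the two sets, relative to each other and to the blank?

A dry poly(acrylic acid) network grips wet tissue by first absorbing the film of water on its surface. This brings polymer and mucosa into close contact within seconds and softens the face of the disc, so its chains can entangle with mucin. The densely packed carboxyl groups then form hydrogen bonds, helped by polydopamine's catechols and chitosan's positive charges.

A disc swollen to equilibrium can no longer absorb that film. Its binding groups are diluted, many of its carboxyls have ionized in the saliva, and the lightly crosslinked gel is weak and dissipates little energy as it is pulled away.

Could adding the drug before polymerization spoil the network enough to change this? It would have to prevent gelation or remove most of the adhesive groups. There is only about 1 mmol of drug to 21 mmol of acrylic acid, so the great majority of carboxyls remain free, and its amine is protonated and fairly unreactive in this acidic mixture. Any modest change to the network is also shared by both sets of discs, leaving the comparison intact.

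The dry discs will therefore show clearly the highest detachment force per unit area. The swollen discs will be much weaker, probably only somewhat above the polyester blank, which is held by little more than the capillary and viscous forces of the water film. Absolute values will vary with batch and tissue, but the advantage of applying the patch dry should hold in all three batches.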